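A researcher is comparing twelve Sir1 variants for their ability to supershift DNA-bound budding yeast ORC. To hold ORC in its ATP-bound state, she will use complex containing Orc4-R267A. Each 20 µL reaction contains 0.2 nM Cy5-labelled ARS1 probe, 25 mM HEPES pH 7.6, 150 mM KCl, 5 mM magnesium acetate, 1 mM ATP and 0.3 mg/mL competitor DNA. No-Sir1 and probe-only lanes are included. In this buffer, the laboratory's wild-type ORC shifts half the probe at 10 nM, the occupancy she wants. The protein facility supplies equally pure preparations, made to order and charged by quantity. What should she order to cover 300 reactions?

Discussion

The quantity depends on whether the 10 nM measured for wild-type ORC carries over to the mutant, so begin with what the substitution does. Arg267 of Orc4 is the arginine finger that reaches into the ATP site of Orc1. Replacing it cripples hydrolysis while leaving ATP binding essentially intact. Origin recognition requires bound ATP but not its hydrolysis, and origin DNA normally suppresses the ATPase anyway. But does a complex that holds ATP necessarily respond to it by gripping DNA? That need not follow, and nobody has titrated this mutant in her buffer. Reasoning stops there. What limited experimental evidence adds is that, at 150 mM KCl and 0.3 mg/mL competitor, ATP tends not to stimulate its binding, although milder assays make it look normal. At 10 nM it risks shifting severalfold less probe than she wants.

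Wild-type ORC with ATPγS gives her the nucleotide-bound state with about the affinity she already knows. Each reaction takes 0.2 pmol, making 60 pmol in all, so she should order about 100 pmol of wild type, roughly 40 µg, plus ATPγS. The first no-Sir1 lanes will check the occupancy.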